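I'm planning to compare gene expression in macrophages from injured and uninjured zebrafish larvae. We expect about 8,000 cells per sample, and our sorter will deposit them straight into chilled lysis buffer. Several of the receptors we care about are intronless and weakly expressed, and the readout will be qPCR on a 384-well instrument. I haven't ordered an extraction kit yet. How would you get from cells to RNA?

Most people would fear losing so few cells during pelleting, but sorting into lysis buffer takes care of that. What catches my eye is that you are measuring something rare in the presence of a chemical near-twin. In any such measurement, a little of the twin slipping through purification can supply much of the reading. Because it may be similar in every sample, replicates can agree beautifully while real differences shrink.

Every macrophage brings genomic copies of your receptors, and without introns they give the same product as cDNA. You could overestimate resting expression and miss an induction by injury.

I would order RNeasy Plus Micro, although a kit with a DNase sounds more thorough. At low input its gDNA Eliminator column alone takes out nearly all the DNA. RNAqueous Micro leaves more despite its enzyme, and digesting again doesn't finish the job. Nobody has established why, and the ranking rests on limited work with whole embryos, so verify it at your 8,000 cells.

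Run 2 ng of pilot RNA without reverse transcription, with water controls, using one of your receptor assays and one for a multicopy repeat. The repeat's many copies let it find DNA that a single gene overlooks. Accept a faint repeat signal on its own. If the receptor also comes up, treat with a heat-labile double-strand-specific DNase, such as Heat&Run, and rerun both assays.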